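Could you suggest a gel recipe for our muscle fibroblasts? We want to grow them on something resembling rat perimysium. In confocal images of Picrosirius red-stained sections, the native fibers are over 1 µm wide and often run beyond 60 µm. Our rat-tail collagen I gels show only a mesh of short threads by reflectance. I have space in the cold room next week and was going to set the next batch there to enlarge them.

Cold gelation is unlikely to reach those dimensions, so crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, roughly 200 mg/mL. Mix neutralized 2.25 mg/mL collagen 1:1 with 400 mg/mL PEG in PBS, incubate for one hour at 37 °C, and wash twice with PBS. Expect long, thick bundles.

Keep to 8 kDa. At equal occupancy, larger PEG gives shorter, thinner fibers, possibly through higher viscosity, and uncrowded gels are finest. The evidence is limited, so bracket the concentration and compare with your sections.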